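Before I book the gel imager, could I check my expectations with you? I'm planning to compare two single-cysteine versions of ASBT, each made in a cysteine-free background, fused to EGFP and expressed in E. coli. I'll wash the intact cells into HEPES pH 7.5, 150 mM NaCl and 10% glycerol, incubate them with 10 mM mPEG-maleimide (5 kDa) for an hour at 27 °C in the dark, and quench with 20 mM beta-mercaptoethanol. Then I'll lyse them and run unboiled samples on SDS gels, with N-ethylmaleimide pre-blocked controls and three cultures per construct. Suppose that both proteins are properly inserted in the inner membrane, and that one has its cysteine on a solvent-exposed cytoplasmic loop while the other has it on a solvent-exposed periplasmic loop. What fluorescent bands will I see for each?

I start with what differs between the two cysteines besides their side of the inner membrane. Both also lie behind the outer membrane, whose porins largely exclude molecules as big as 5 kDa PEG. That could leave both unlabelled, and the N-ethylmaleimide controls wouldn't reveal why. However, maleimides react so quickly that roughly 10 µM sustained in the periplasm, a thousandth of your dose, could label substantially within an hour. PEG is flexible, and washed cells overexpressing a membrane protein often have imperfect outer membranes, so I expect some access, though it may limit the yield.

Could that concentration also drive reagent into the cytoplasm? The inner membrane has no porins and is a very tight barrier to a large, hydrated polymer. Any trace that entered would meet millimolar glutathione. Broken cells could contribute a faint shifted band, but a misleading signal would need a sizeable fraction of them. Labelling during lysis should also be negligible, since the twofold excess of mercaptoethanol consumes the remaining maleimide first.

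I therefore expect the cytoplasmic mutant to give essentially one unshifted fluorescent band, at roughly 45–55 kDa because unboiled EGFP fusions run fast. The periplasmic mutant should give an additional band roughly 10–20 kDa higher in apparent mass, probably with unmodified protein remaining below it. Both pre-blocked controls should show only the lower band. If neither mutant shifts, I would permeabilise the outer membrane gently with EDTA before concluding anything about topology.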